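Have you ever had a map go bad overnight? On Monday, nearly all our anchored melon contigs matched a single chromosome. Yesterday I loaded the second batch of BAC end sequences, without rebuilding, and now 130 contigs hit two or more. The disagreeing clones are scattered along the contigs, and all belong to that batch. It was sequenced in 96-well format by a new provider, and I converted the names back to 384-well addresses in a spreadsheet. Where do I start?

Start with the spreadsheet, because this looks like a mistake in converting 96-well addresses to 384. You didn't rebuild, so the contigs haven't changed, and good sequences have probably been attached to the wrong clones. Save a copy and unload batch two.

Ask the provider exactly how the plates were split. Usually the four quadrants are interleaved, starting at A1, A2, B1 and B2, and the classic errors are swapping the A2 and B1 quadrants or treating them as solid blocks. Then tabulate agreement with Monday's chromosome assignments by plate and quadrant. Two good quadrants and two bad indicate a swap, while nearly universal failure suggests the wrong layout or a shifted or missorted column. Isolated bad plates suggest swapped labels or a 180-degree rotation. If a clone's two ends routinely disagree, check the forward and reverse plate names separately.

Apply each candidate conversion to the provider's original filenames, preferably by script. The right one should remove nearly all the conflicts, leaving a few from repeats. Before reloading, confirm it by resequencing two clones per quadrant from a couple of original plates.

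If no conversion works, search those fresh reads against the whole batch to see which names they were given. Leave out any plates you still can't resolve and ask the provider to repeat them.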